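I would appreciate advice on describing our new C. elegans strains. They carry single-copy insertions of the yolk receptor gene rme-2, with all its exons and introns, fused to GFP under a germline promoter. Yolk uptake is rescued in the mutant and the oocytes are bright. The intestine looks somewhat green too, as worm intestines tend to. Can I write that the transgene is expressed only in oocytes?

Not yet, because that green may include your receptor. Native introns can add intestinal expression despite a germline promoter, possibly through GATA-factor sites, although that mechanism is untested. Predict oocytes and probably intestine, since rescue does not establish confinement.

Image whole worms with long exposures beside age-matched untagged animals at identical settings. Subtract the controls' mean gut intensity. If the remainder exceeds their variation, is specific to the GFP channel and recurs in independent insertions, report probable intestinal signal. For oocyte-only expression, try cDNA with synthetic introns and check again.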